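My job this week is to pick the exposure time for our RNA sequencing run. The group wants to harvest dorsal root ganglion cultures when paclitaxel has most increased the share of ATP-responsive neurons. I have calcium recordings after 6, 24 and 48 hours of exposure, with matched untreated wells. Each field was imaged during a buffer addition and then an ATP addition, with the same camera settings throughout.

My choice depends on how I call responders. The most sensitized cultures might react to buffer alone, lifting a buffer-derived threshold into the range of real ATP responses. The best harvest time could then look like the worst.

I will first set one limit, C, between pooled untreated buffer noise and unmistakable ATP responses. Each well's threshold will be its buffer mean + 3 SD or C, whichever is lower. I will also plot the share of buffer responses above C over time, so I can see whether an apparent ATP peak might reflect mechanical sensitivity.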